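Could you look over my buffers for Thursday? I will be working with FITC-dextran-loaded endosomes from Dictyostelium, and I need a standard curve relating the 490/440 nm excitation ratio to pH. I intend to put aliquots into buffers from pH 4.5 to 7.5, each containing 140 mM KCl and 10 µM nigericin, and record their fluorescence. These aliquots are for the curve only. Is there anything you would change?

Your buffers suit the job. The time to worry about salt is when you are isolating vesicles whose own acidity must survive. Above roughly 25 mM monovalent ions, those of strain AX2 aggregate and become less acidic. That finding varies between laboratories, so for such work one uses a quick low-salt sucrose isolation and checks its pH and clumping against the usual preparation.

Your aliquots contain nigericin and serve only as standards. You want their gradient gone. Nigericin exchanges potassium for protons, and plentiful potassium lets the internal pH settle at the value you have set outside. There is no native acidity to protect, and cutting the KCl would make the calibration less dependable.

Check each buffer's pH at the measurement temperature. Add the vesicles and nigericin, mix, and wait for the ratio to stop changing. Subtract the background at both wavelengths, then plot ratio against buffer pH and fit the curve, using the same instrument settings as for your unknowns. Keep the 140 mM KCl and run the calibration on Thursday.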